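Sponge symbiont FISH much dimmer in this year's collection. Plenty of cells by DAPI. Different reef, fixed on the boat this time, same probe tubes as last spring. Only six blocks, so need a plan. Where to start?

My best bet is the boat fixation, since DAPI staining survives conditions that degrade or mask rRNA. Before cutting more, ask about fixative age, timing, temperature and storage.

Then hybridize sections from one new block beside one of last spring's, ideally on the same slide, using your symbiont probe and EUB338 mix in different colors, with NON338 on adjacent sections. Freshly fixed cultured bacteria can serve as the EUB control if no old material remains.

1. If only the new material is dim with both probes, suspect fixation. For overfixation, try 10 mg/mL lysozyme or 1 to 10 µg/mL proteinase K for 10 to 15 minutes at 37 °C. Delayed or weak fixation loses rRNA, which digestion won't restore.

2. If both years are dim, suspect the probes or buffers. Remake the buffers with fresh formamide, then replace the probes if needed.

3. If EUB is bright but the symbiont probe is dim only in the new material, this reef may have a different variant. Sequence the 16S and check the probe site.

If signal stays weak, try CARD-FISH or HCR, which also help with ribosome-poor cells. Keep the other five blocks uncut until something works. Next trip, fix small pieces immediately in fresh, cold 4% paraformaldehyde, no longer than overnight, then transfer to cold 70% ethanol.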